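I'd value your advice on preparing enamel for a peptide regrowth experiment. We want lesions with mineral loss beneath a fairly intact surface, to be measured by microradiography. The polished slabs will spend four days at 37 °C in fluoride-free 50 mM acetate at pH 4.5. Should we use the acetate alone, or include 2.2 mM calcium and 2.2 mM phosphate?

Your second recipe is rich in the ingredients of a solid, and a generous supply can make material form haphazardly instead of where it is wanted. In regrowth experiments, similar calcium and phosphate levels near pH 7.6 can cover enamel with disordered mineral and hide a good template, probably through spontaneous precipitation.

For that to happen, though, the solution must be supersaturated. At pH 4.5, almost all the phosphate is protonated, and your mixture is undersaturated with respect to hydroxyapatite. The bath has no tendency to shed crystals onto the slabs.

Include the calcium and phosphate, as is customary. They temper the acid attack, so that the surface tends to survive while mineral leaves from below, whereas plain acetate is more likely to erode it. Adjust the pH after adding the salts, run your four days, and measure lesion depth as planned.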